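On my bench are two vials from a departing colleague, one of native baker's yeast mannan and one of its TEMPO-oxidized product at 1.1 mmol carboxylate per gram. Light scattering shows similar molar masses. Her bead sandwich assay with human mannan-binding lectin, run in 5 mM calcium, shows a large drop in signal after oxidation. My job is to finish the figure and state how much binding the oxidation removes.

Repeat both titrations with 5, 30 and 100 mM calcium throughout capture, washing and detection. Her buffer can exaggerate the loss, even though calcium exceeds carboxylate many thousandfold. At 30 mM and above, I expect the oxidized mannan to regain some signal while the native stays steady, without closing the gap. I'll calculate oxidized over native concentration at equal, unsaturated, blank-corrected signal, adding calcium levels until that ratio plateaus. The figure will show the full series, and only the gap left at the plateau counts as loss that calcium cannot reverse.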